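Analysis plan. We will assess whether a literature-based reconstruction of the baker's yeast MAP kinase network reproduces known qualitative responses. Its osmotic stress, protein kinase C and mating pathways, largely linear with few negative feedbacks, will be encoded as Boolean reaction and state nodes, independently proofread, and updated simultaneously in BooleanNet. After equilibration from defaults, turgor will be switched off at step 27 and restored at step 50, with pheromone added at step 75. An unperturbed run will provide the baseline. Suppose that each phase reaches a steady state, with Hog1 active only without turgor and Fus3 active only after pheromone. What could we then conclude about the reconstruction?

This outcome would indicate that the reconstruction reproduces the expected responses: turgor loss activates Hog1, restoring turgor reverses this, and pheromone activates Fus3. Simultaneous updating could undermine that reading if it created artificial oscillations or decided a race between competing stable states. However, a steady state under simultaneous updating is also steady under any other update order. Timing could still affect which state is reached, but largely linear pathways driven by fixed inputs leave little room for such races. We will therefore conclude that the encoded logic is sufficient to reproduce these qualitative responses under the conditions tested, treating step numbers as a sequence of events without physical duration.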